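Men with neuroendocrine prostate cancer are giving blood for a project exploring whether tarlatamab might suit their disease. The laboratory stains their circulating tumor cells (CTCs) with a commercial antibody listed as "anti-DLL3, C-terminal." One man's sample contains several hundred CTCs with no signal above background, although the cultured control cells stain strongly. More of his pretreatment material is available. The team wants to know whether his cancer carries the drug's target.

Compare the stain's epitope with the drug's before interpreting anything else. The C-terminus of DLL3 is its cytoplasmic tail, and tarlatamab attaches to the extracellular domain.

**Question 1. What can the team report today?**

They can report "DLL3 cytoplasmic epitope not detected; extracellular domain not assessed; tarlatamab binding undetermined." A differently spliced tail could escape the antibody while the drug still binds and works. The cultured cells show that the reagent performs, but they cannot reveal how this man's tumor splices DLL3. Hundreds of CTCs could all share one variant, so their number offers no protection. He should not be ruled out on this stain alone.

**Question 2. How should such samples be prepared and scored?**

Ideally, choose an antibody against the drug's binding site and validate it under the laboratory's fixation conditions. Isolate CTCs by removing blood cells, and set some aside for RNA. Include cells that show only DLL3 and no leukocyte markers, since requiring epithelial staining may discard most positives. Establish background from healthy donors, then calculate 100 × DLL3-positive CTCs / all CTCs. The tentative 25% threshold belongs to small cell lung cancer and must be revalidated for another disease or antibody.

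**Question 3. What would distinguish low expression from a misleading stain?**

Two checks are needed. Stain another pretreatment aliquot for the extracellular domain, ideally with membranes intact. Then amplify and sequence the part of the transcript encoding the tail, running positively staining cells in parallel. A total transcript count would lump the isoforms together.

A positive surface stain with altered tail splicing favors a false negative. If both domains are negative and transcript is scarce, low expression is favored, although trace protein and unsampled metastases remain possible. Support for the splicing mechanism is slight even in lung cancer, and these checks are not clinically validated, so the team should treat their conclusions as exploratory.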